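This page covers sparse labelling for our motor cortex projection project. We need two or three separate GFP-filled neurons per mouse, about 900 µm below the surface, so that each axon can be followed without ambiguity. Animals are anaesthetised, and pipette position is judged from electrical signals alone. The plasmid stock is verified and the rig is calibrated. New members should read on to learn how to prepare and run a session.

1. Make up the plasmid in internal solution, because saline or artificial cerebrospinal fluid can give excellent contacts and no labelled cells. Use 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm), with 50–300 ng/µl DNA.
2. Add fluorescent dye and filter, so that clogs are visible and less frequent.
3. Insert a 4–12 MΩ pipette at 150 mbar to keep it clear, then search at 15 mbar and 2 µm per second.
4. Stop once consecutive steps bring resistance 8–10% above baseline, since further pushing is unnecessary. Release pressure without suction.
5. Listen for 1–2 minutes, then challenge silent cells with 2–5 ms pulses of 10–200 nA. Leave any that never spike, as they may not be neurons.
6. Apply 0.5–2 ms pulses near −12 V at 50 Hz for one second. Higher voltages risk labelling neighbours.
7. Log sites at least 200 µm apart so that cells can be matched, and perfuse after 4–7 days.
8. Inspect two or three brains before continuing, because the evidence behind our solution choice is narrow.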